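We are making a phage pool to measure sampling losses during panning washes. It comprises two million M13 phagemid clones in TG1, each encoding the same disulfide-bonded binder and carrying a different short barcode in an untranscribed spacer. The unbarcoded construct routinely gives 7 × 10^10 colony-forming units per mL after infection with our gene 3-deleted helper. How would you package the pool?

Use your normal superinfection protocol. A parent's yield can mislead when randomization creates proteins that harm the host and may spread by phagemid entry through F pili. Production in F-negative cells carrying helper DNA is meant for such libraries. Your barcodes are not expressed, and every clone makes the same well-tolerated protein, so that source of trouble is absent. Grow enough TG1 cells to cover the pool, add helper at mid-log phase, select overnight and titer as usual. Sequence the packaged barcodes to establish the baseline for your wash measurements.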